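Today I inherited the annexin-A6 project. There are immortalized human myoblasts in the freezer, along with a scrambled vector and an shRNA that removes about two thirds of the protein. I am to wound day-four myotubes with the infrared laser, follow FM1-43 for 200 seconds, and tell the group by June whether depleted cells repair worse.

Most people would start by counting plateaus. With some protein remaining, though, I might be unable to classify half my curves and would undercount failures. Instead I'll photograph each target on a gridded dish, look again sixty minutes after wounding, and compare the fraction of all wounded cells that have gone. The shRNA goes in eight hours after differentiation starts, because earlier depletion may stop fusion. Others have had uneven results, so I'll check that unwounded neighbors hold on and use a viability dye on whatever remains.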